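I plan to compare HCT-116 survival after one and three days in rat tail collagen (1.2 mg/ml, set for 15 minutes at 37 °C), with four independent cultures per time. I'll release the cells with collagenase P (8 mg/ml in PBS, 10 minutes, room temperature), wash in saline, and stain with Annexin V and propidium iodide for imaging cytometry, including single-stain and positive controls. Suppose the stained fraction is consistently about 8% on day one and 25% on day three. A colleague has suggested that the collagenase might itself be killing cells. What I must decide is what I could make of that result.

I picture a cell at harvest. After one or three days in soft collagen, it spends ten minutes in concentrated collagenase and accompanying proteases, then is washed and stained. Room temperature slows the enzymes, and their main target is the matrix. Apoptosis triggered by detachment generally takes hours, so prompt imaging should precede it. Immediate membrane injury is possible, but day-one cells receive the same treatment and 92% remain unstained. Harvesting therefore accounts for at most about eight percentage points there.

Could day-three cells be more fragile? To explain the rise, harvesting would have to injure an extra 17% of all cells, at least tripling its toll. Older cultures may be more clustered, but that seems a lot for such a brief digestion of a robust line. Live/dead staining of an undigested gel would check this if your colleague wants reassurance.

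I would read the result as a real increase in dead or dying cells, with the viable fraction of recovered cells falling from about 92% to 75%. Collagenase may contribute to the baseline but is unlikely to explain the difference. Stain promptly in calcium-containing binding buffer, and describe the change as occurring during culture, since this comparison does not separate the effect of collagen from crowding or nutrient depletion.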